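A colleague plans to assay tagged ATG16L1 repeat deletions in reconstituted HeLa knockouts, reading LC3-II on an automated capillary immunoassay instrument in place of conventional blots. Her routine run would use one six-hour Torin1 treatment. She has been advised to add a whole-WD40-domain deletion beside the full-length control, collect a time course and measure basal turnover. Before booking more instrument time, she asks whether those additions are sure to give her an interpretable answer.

They will expose the defects whatever causes them, but they won't identify the cause, and the exact pattern is not guaranteed. Results differ between labs, so she should check her lines against full-length and knockout cells, measuring ATG16L1 and LC3-II at 0, 1 and 6 hours of starvation, with and without bafilomycin.

Her routine run falls short on any instrument, because the problem lies in the cells. Deleting one repeat essentially abolishes canonical lipidation in this system, while deleting the full domain allows it. Without that comparison, a missing peak looks like proof of an essential repeat. Whole-domain deletion also slows induction by hours and lowers basal protein degradation, neither of which a six-hour reading can characterize.

She should use stable lines, retain the parental control, and measure LC3-II and p62 at 0, 1, 3, 6, 12 and 24 hours in 1 μM Torin1. Turnover needs a separate azidohomoalanine pulse-chase in untreated cells.

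She should book the extra runs and expect a delayed LC3-II peak from the domainless line. On seeing it, she should report failing repeat mutants as disruptive constructs and make no claim that their repeats are required.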